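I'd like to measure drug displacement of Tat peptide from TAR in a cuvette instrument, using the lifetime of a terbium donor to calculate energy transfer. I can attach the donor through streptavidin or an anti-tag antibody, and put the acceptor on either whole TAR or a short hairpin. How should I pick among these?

The natural first move is to maximize transfer, but that can reward nonspecific association. In europium TR-FRET, streptavidin detection and whole TAR both give strong signal without the binding bulge. FLAG-peptide, anti-FLAG and a 31-nucleotide Cy5 hairpin give weaker, inhibitor-sensitive signal. Whether your setup behaves alike needs checking.

Substitute identically labeled binding-site mutants for each partner, and separately add excess unlabeled wild type. Both should move the lifetime well toward its no-peptide value, while unlabeled mutants should leave it alone. Optimize only a design that passes all three checks.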